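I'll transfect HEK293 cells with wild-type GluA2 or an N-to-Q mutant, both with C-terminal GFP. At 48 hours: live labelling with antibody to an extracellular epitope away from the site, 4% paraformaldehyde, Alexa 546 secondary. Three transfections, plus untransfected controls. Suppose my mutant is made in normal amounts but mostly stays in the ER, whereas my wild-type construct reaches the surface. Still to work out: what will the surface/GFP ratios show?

GFP reports the tagged receptor throughout the cell, including the ER. Antibody applied to intact, living cells reaches only receptor exposed at the surface. Dividing background-subtracted Alexa 546 by GFP therefore gives a relative measure of surface delivery that allows for differences in expression between cells.

Could the mutation reduce antibody binding and so mimic retention? The epitope is away from the altered site, and any mutant that reaches the surface has passed ER quality control, so it should be recognised much like wild type. Paraformaldehyde can make membranes slightly leaky, but the primary antibody is applied and washed off before fixation. Any secondary that gets inside will find no primary on the ER pool. Untransfected cells will give the background for both channels.

Because the mutant is made in normal amounts, the GFP denominator should be similar for both constructs. The difference will be in the numerator. Wild-type cells should have a clear red outline as well as some internal green signal. Mutant cells should have reticular, perinuclear green fluorescence with only faint red staining.

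I will average the cells within each transfection and compare the three replicates, with wild type normalised to 1. The mutant's surface/GFP ratio will be well below wild type, probably a little above zero because some receptor escapes the ER, reflecting reduced surface delivery with normal total expression.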